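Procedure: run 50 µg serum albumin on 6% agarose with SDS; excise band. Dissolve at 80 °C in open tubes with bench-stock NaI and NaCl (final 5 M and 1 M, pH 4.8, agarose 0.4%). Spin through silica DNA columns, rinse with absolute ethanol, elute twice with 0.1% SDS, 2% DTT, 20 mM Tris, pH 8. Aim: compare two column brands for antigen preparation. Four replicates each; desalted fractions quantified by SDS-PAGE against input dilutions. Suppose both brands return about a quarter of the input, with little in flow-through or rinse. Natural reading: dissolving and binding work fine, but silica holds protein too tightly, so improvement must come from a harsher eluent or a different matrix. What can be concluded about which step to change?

The proposed reading assumes that whatever is absent from the liquid fractions remains on the silica. Yet SDS-PAGE against input dilutions measures only albumin that still runs as the expected band. Protein lost or altered before binding could give the same result, and agreement between brands fits any shared step.

Retention is certainly possible. Ethanol can aggregate protein on a membrane, and 100 µL of eluent would supply 100 µg of SDS, little more than the roughly 70 µg needed to coat the load. Losses at excision or desalting are also unmeasured. Disulfide aggregation is less persuasive, since 2% DTT is about 130 mM, and several minutes at pH 4.8 and 80 °C should hydrolyse little of the backbone.

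The dissolving solution is harder to dismiss. Iodide oxidises to iodine in air, helped by light, acidity and heat. Here a bench stock is heated in open, mildly acidic tubes with no stated reductant. Fifty micrograms of albumin is about 0.75 nmol, containing roughly 15 nmol of tyrosine, whereas each millilitre of solution contains 5 mmol of iodide. Oxidation of just 0.01% would give 250 nmol of iodine, ample to attack the susceptible residues.

Iodination alone need not remove the band, but accompanying oxidation, cleavage or cross-linking could smear it or leave insoluble material. DTT added at elution would arrive too late to prevent this and would not reverse most of it. Such damage has not been demonstrated, but it could explain both the low recovery and the nearly empty flow-through. It would also matter for an antigen, whose epitopes might change even in the recovered quarter. A harsher eluent or another matrix would not repair it.

The result therefore establishes neither that dissolution works nor that silica binds too tightly. I would change the dissolving step first, using fresh NaI with a few millimolar DTT in capped tubes, alongside the present condition and with columns and eluent unchanged. In both arms, run a desalted pre-column aliquot against the input, inspecting the whole lane and well. Only if intact albumin reaches the column in good yield and then fails to emerge should the effort move to elution.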